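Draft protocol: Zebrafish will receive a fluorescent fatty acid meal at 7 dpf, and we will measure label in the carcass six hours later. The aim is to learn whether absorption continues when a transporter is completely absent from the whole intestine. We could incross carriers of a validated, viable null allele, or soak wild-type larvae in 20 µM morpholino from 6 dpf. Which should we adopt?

Comments: The age and organ make soaking attractive, since cells that drink heavily can pick up a useful amount of an otherwise excluded reagent. Plain morpholino works that way in pinocytic mid-intestinal enterocytes. Its effect is partial, though, and limited to that segment, whereas much fat is absorbed further forward. You require complete loss along the entire gut, which calls for the conventional genetic approach. Continued absorption after a soak could simply reflect remaining transporter.

1. Incross the carriers and rear all offspring together to 7 dpf.
2. Give the meal, and measure each larva six hours later without knowing its genotype.
3. Genotype every fish, expecting about a quarter to be homozygous mutants.
4. Compare those with their wild-type siblings.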